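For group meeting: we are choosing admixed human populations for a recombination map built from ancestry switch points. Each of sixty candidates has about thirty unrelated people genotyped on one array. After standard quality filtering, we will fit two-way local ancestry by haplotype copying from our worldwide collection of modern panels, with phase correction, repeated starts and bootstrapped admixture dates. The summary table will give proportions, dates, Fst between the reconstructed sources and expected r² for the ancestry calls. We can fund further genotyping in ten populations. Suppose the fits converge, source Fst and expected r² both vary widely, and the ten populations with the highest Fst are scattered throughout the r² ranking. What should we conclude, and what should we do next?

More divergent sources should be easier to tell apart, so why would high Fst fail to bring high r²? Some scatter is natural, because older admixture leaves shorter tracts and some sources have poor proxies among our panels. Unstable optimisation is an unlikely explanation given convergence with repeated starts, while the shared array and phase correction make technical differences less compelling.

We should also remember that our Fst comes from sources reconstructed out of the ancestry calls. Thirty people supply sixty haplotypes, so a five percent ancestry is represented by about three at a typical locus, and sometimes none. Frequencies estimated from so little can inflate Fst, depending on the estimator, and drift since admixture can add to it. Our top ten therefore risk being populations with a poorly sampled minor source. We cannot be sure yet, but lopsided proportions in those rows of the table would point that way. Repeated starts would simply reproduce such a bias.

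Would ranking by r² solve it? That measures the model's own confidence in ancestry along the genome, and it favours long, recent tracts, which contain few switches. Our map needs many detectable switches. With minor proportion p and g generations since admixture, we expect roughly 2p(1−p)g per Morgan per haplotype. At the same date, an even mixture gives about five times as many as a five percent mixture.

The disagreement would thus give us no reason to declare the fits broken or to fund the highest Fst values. Before ranking on anything else, we should ask what the model actually uses to tell the sources apart. It never sees them directly, only our modern panels. If every panel is about equally related to both, even very distant sources will copy from the same donors, so high Fst need not bring accuracy.

We can examine that with the existing fits. Setting aside those with almost no minor ancestry, we will calculate Fst from each reconstructed source to every panel and summarise how much the two sets of distances differ. Low r² with little contrast would point towards inadequate panels, which genotyping more admixed people would not fix. Low r² with strong contrast would suggest old admixture or a scarce minor source.

We will fund the ten with the most expected switches among populations that rank well on both panel contrast and r². Because all these figures come from the model, we will first check the shortlisted dates by an independent method.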